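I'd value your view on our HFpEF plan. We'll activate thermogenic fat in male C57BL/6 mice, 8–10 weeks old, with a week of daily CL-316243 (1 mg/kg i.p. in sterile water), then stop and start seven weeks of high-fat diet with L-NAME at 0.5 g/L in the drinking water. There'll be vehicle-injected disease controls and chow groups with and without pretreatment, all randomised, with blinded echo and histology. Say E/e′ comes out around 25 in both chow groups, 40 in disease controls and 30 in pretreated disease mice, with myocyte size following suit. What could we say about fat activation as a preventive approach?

The attribution to fat is the first thing I'd weigh, since a systemic β-agonist could act on the heart itself. However, CL-316243 is highly selective for β3 receptors, which are abundant in mouse adipocytes and sparse in ventricular muscle, and it has very little activity at cardiac β1 and β2 receptors. It will also have cleared long before your echo. A direct action would therefore have to leave a seven-week imprint through a minor receptor population, large enough to remove most of the disease effect while leaving chow hearts looking normal. That isn't excluded, but it is much less likely than an effect starting in fat, which this regimen strongly remodels.

I also wondered whether pretreatment could change exposure to the disease stimulus, because the mice dose themselves with L-NAME by drinking. CL-316243 can alter intake, but those effects should fade soon after withdrawal, and it would probably take a substantial, sustained fall in drinking to explain this much protection. Routine water intake, weight and blood pressure records will cover that. Reduced weight gain, if you see it, could well be part of how fat activation helps.

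With those results, you could say that a week of pharmacological thermogenic fat activation beforehand attenuates later diastolic dysfunction and myocyte hypertrophy in this model. The disease-associated rise in E/e′ falls from 15 to 5, or by about two-thirds, and the matching chow values argue against a simple baseline shift. That is good proof of concept for partial prevention in young male mice, with fat the likeliest mediator. It wouldn't show that thermogenesis stays elevated for seven weeks, since browning regresses after withdrawal, or that the approach reverses established HFpEF. Adipocyte-specific β3 deletion would be the follow-up if you want to prove that fat is required.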